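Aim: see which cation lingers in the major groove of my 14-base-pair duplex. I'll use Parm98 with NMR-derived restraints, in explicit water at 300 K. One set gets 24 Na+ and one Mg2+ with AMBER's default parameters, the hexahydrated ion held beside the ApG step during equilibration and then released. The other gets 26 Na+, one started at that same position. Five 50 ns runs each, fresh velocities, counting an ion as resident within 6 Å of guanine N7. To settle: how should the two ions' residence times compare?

Mg2+ should stay considerably longer. As rough estimates, I expect visits of nanoseconds to tens of nanoseconds, against tens of picoseconds to about a nanosecond for most Na+ visits.

The divalent ion is drawn more strongly to the electronegative guanine edge. Its six waters exchange on roughly a microsecond timescale or slower, so it will stay hexahydrated and hydrogen-bond through them to N7 and O6. That puts the metal about 4 to 5 Å from N7, inside my cutoff. Na+ has half the charge and a labile shell, so it moves on readily.

Could the default Mg2+ van der Waals parameters create this difference? They strongly affect water exchange and direct coordination, but I am following an intact hexahydrate. Reasonable alternatives keep the same charge and nearly the same shell geometry, so they could shift the lifetime but are unlikely to erase so large a gap.

I'll report any visit still running at 50 ns as a lower bound, and expect Mg2+ to be the ion that lingers.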